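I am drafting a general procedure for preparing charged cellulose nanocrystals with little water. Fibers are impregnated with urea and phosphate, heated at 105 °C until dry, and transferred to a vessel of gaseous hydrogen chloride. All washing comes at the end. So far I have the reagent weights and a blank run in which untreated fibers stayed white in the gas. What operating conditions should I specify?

Replace "until dry" with "until decomposition has nearly stopped reducing the mass." Water leaves long before urea does, and incompletely cured fibers go irreversibly black within moments in room-temperature HCl. Your blank cannot reveal this because it contained no reagents. Specify these steps.

1. Combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7. Total the dry solids, omitting hydration water.

2. Hold at 105 °C in a vented oven, graphing mass as a fraction of that total.

3. Continue through the linear decline and the tail that follows, until the fraction is almost steady near 0.5. Budget three days, but let the graph decide, since timing depends on loading and whiteness proves nothing.

4. Blend, allow roughly 6% moisture uptake, and gas a small sample. Blackening calls for more curing. Keep this check because the residue threshold is unknown.

5. Apply about 1.1 bar HCl for four hours, flush, suspend and adjust to pH 6.5. Wash to under 50 µS/cm before microfluidizing.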